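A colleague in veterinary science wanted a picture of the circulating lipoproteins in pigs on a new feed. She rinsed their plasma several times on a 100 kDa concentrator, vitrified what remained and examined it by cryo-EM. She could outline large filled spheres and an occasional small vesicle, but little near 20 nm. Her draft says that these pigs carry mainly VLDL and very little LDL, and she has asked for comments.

These images cannot show that LDL is scarce. Even rinsed, the concentrator retains enough plasma protein to obscure LDL, so good grids show just what she describes. She should report discernible VLDL, call 18–25 nm candidates putative, and assess LDL separately by NMR or density ultracentrifugation. A 35 nm size exclusion column would clear the background but deplete LDL too. The masking evidence is qualitative and not specific to pigs, so she should compare purified LDL in buffer with an equal amount spiked into her preparation.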